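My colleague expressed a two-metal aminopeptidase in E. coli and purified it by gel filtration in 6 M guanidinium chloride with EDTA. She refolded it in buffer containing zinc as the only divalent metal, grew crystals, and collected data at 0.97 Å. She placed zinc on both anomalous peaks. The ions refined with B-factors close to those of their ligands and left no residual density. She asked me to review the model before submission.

Her assignment is sound. Good refinement can mislead when an enzyme stays folded throughout purification, because manganese acquired in the host may survive EDTA and later imitate zinc. Such crystals need fluorescence and measurements across the zinc edge. Her protein, though, was unfolded in guanidinium chloride, which dismantled the binding sites while the column removed the released ions. The sites then formed afresh with zinc supplied. Inherited metal has no plausible route into this crystal, so she should confirm Zn–O distances of about 2.0–2.1 Å and submit as planned.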